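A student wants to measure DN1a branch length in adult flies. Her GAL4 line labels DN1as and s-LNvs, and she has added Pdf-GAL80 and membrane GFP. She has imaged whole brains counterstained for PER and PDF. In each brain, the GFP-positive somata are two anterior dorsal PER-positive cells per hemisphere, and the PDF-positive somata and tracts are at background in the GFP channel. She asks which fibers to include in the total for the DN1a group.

A fluorescence image is the sum of the arbors of all cells making the reporter. With this driver, that gives:

Labeled fibers = DN1a fibers + fibers of any unrepressed s-LNvs.

The genotype alone cannot set the second term to zero, because GAL80 sometimes fails in a group that expresses the gene supplying its promoter. When such a group remains visible, or nobody has looked, its branches may be mistaken for the target's. Its known arbor must then be accounted for before the rest is assigned.

Here the second term has been observed directly. PDF staining locates the s-LNvs and their tracts, and they lack GFP in the very brains being measured. The only labeled somata have the position, number and PER staining of DN1as. The expression therefore reduces to:

Labeled fibers = DN1a fibers.

She should trace all the GFP-positive neurites as usual, including any that descend beside the PDF tract. Summing the calibrated three-dimensional segment lengths gives the DN1a total for each brain, with nothing to subtract.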